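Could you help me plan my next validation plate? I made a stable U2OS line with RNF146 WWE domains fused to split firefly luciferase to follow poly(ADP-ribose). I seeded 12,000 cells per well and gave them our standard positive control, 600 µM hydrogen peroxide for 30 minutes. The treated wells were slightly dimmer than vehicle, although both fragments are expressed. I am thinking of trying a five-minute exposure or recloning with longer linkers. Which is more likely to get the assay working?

Cut the peroxide more than tenfold before trying either. Your 600 µM suits an immunoblot, but this reporter's useful range at half an hour is roughly 12.5–50 µM. Higher concentrations suppress its light, so a perfectly good construct could give your result. Dim wells do not establish that the poly(ADP-ribose), or PAR, has decayed, since it can persist that long after strong peroxide treatment. Oxidation may disturb the luciferase reaction, though that explanation is unconfirmed.

Here is the plan I would follow.

1. Obtain a partner line with R163A in the WWE domain on the N-terminal luciferase fragment. This prevents PAR binding and reveals effects on the enzyme itself. Ideally, each line should express both halves from one T2A vector. You can start titrating your sensor while you make it.
2. Seed your usual 12,000 cells in 96-well plates the day before, allowing eight wells per line and condition.
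3. Give vehicle or 3.1, 6.25, 12.5, 25, 50, 100 and 200 µM peroxide for 30 minutes. For a quick single-dose check, use 25 or 50 µM.
4. Swap in medium with 150 µg/mL D-luciferin, wait four minutes, and take one reading. You need neither kinetics nor a PARG inhibitor to see a response.
5. Divide each treated mean by that line's vehicle mean, and plot the two curves together. Where the sensor climbs and the mutant stays level, you are seeing PAR. Where both drop, you are seeing interference.
6. Adopt a concentration on the climb. Let your own curve decide, because the 50 µM limit rests on a single cell line and may move with density or medium.
7. At that concentration, check that a PARP inhibitor reduces the light and that blocking PAR breakdown with a PARG inhibitor increases it.

For a second stimulus, try a few hundred micromolar methyl methanesulfonate. I would consider new linkers only if these gentler conditions also fail.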